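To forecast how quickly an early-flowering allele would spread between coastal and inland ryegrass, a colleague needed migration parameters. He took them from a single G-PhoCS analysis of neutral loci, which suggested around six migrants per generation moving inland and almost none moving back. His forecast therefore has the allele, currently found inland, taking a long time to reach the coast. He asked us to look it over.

Populations that exchange genes this freely probably retain little trace of which way those genes went. Above Nm of about 1, rerunning G-PhoCS can alter or reverse the estimates, so the tiny coastward rate driving this forecast is suspect too. He should compare three or more independently seeded runs, using Nm = M × θ(recipient) / 4, and test recovery with replicate fits to matched one-way and symmetric simulations. Unless both checks support the asymmetry, he should assume high exchange of unknown direction and forecast coastward, inland and balanced flow across a range of rates.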